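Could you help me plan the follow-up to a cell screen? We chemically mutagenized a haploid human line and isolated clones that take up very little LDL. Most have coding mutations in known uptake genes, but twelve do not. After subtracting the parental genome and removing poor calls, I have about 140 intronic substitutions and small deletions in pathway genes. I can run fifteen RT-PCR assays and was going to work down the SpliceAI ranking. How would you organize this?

Set aside assays for variants chosen by their position relative to branchpoints, and choose them from all 140 calls without consulting SpliceAI. A mutation can cripple a branchpoint yet receive a middling score or a flat zero, so going further down your ranking may never bring you to it.

Since the cells are human, you can use BPHunter. Include predicted as well as experimentally mapped sites 3–100 nucleotides ahead of acceptors. Retain changes that hit the branchpoint or the two bases just upstream on the transcribed strand and that reach 3 out of 10. For deletions, examine every missing base.

Order these with complete motif deletions and changes at the branchpoint or −2 on top. An intron's lone branchpoint is the best prospect, followed by the two closest to the acceptor where there are no more than three. Give credit for a full or relaxed consensus match, support from several sources and low population variation. Mark down a pyrimidine swap at −2 a little. Let conservation help a candidate, but never exclude one.

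Next, inspect the stretch between each branchpoint and its natural acceptor. Flag any mutation that makes a new acceptor dinucleotide there, even an unconvincing one. The overlap search will not catch these.

I would start with five branchpoint candidates, three new acceptors and seven SpliceAI hits, which cover pseudoexons and other defects. Adjust that split for how well each gene explains its clone, and resist sorting the final sheet by SpliceAI.

Pass published variants of both classes through your script to check it. Then design primers for skipped exons and for retention of long stretches or whole introns, with parental cells as the control.

Expect plenty of negatives. The ranking comes from inherited disease, and its benefit in a screen like yours is unknown. It also handles insertions badly and omits distal or newly created branchpoints. When you find missplicing, correct the mutation and see whether uptake returns.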